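Equal treatment does not mean equal exposure when coverings differ in permeability. Gently isolated leaf hairs remain pale after a few minutes in a pectin dye, while hairs battered with beads colour quickly. Both contain pectin, but the undamaged walls probably admit the dye more slowly.

Likewise, nematode larvae need their cuticle partly digested before antibodies can enter. For unknown reasons, strains need very different digestion times, so one schedule can leave some falsely unstained. In both cases, a property of the covering is mistaken for a property of the target.

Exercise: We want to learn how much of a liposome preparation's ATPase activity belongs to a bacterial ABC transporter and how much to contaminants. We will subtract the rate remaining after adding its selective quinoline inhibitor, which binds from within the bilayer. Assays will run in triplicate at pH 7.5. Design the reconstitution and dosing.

Solution: The subtraction assumes that an embedded target is fully accessible. Lipid takes the place of wall or cuticle, and inhibitor that of the stain. Any transporter left uninhibited will be counted as contamination.

Lipids that support activity can conceal sensitivity. DMPC/DMPA (9:1) can demand a 300-fold excess where POPE/POPG (4:1) needs tenfold, possibly through poorer penetration. Unlike a cuticle, the bilayer must stay intact, so vary its ingredients. Prepare both at one lipid-to-protein ratio, and titrate from equimolar to at least 300-fold against solvent controls. Use the mixture that responds at low doses, and subtract only where inhibition has levelled off.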